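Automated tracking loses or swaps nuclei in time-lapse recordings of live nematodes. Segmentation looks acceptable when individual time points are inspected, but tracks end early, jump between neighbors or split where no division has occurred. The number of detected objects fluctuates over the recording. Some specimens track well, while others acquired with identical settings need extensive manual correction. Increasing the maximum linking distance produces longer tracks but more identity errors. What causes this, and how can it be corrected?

The likeliest cause is inconsistent detection between frames. Segmentation can look good and still track badly: missing a nucleus just 2% of the time leaves only about 13% of 100-frame tracks unbroken. Missed or merged nuclei end tracks, and fragmented ones create false divisions. A larger linking distance then lets the tracker substitute a neighbor.

To confirm this, overlay the detections on the raw images and inspect the frames around ten or twenty failures. If a visible nucleus loses its mask, splits or merges, fix detection. If the masks are right but neighboring nuclei all jump together, the cause is specimen movement. If individual nuclei move more than about half the distance to their neighbors per frame, sampling is too slow. Differences in depth, brightness and immobilization explain why identical settings suit only some specimens.

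For detection, check the voxel dimensions, normalize intensity over time, denoise lightly and reject fragments well below nuclear size. Touching nuclei often separate better with StarDist or Cellpose. Counts that decline steadily suggest bleaching, while losses at the top or bottom of the stack call for more z margin.

For movement, register the frames before tracking, using straightening or nonrigid registration if the animal bends. Movement within a stack can duplicate or distort nuclei and needs better immobilization or faster acquisition. For undersampling, try halving the interval and reducing exposure to keep the light dose similar.

Then set the linking distance just above the real displacements measured in a few hand-checked tracks. In TrackMate's LAP tracker, for example, allow gap closing over two or three frames and penalize changes in size and intensity. Disable merging, and disable splitting unless divisions are expected. Tune on short corrected segments from one good and one poor recording, scoring identity errors as well as track length. If crowded regions still fail, keep the linking conservative and join fragments manually in Mastodon or TrackMate, because broken tracks are much easier to spot than swaps.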